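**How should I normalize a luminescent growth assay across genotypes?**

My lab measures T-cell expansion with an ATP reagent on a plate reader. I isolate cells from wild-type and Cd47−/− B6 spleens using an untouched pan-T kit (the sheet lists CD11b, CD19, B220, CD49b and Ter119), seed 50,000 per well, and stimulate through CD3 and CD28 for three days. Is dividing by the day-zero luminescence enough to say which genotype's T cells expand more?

**Accepted answer**

Day-zero normalization corrects for how much you plated, but it cannot tell you which cells grew. Your kit catches NK cells by CD49b, CD11b and B220, and immature NK cells can be negative for all three. Cd47−/− spleens have more of them, on the order of a million or two each. They proliferate in these cultures, probably on T-cell IL-2, and the knockout ones proliferate more. Your knockout signal could thus be pulled down by a shortage of T cells or pushed up by NK growth.

The most useful addition is a flow stain at both ends of the experiment.

1. Save an aliquot of every fresh isolate from both genotypes, plus some unfractionated spleen for placing the NK gate.
2. Block Fc receptors, then stain with a viability dye and antibodies to CD3, CD4, CD8 and NK1.1. Include CD122 or NKp46 if you have room. DX5 cannot reveal cells that escaped by lacking it.
3. Record CD3+, CD4+ and CD8+ percentages among all live singlets. Express the triple-negative cells and their NK1.1+ subset on that same denominator. Look into any sizable NK1.1-negative remainder, which could include precursors.
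4. Seed 50,000 divided by the CD3+ fraction. A purity of 0.80, for example, would call for 62,500 cells. The contaminants will still be there.
5. If carryover is unequal, add anti-NK1.1 to the cocktail or sort CD4+ and CD8+ cells. Do the same for both groups and check purity again. Anti-NK1.1 also takes out NKT cells and leaves NK1.1-negative precursors behind.
6. Because the ATP reagent lyses cells, restain sister wells on day three. Count T cells as NK1.1-negative CD4+ or CD8+ events, as CD3 falls with stimulation.

Evidence on this is sparse, the fixes have not been validated, and kits vary. A plate reader cannot gate anything out, so trust a genotype effect only once it holds in your cleaner preparations.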